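A marker is only known to be specific in the places where somebody has looked. Elsewhere, it may pick out other things too.

In flies, activating neurons with a supposedly brain-specific genetic switch can raise sleep and then lower it, as though the need for sleep had been discharged. But the switch also works in the nerve cord, and the later drop probably comes from there.

On chromosomes, the protein MPP8 is used to locate a gene-silencing complex called HUSH. Yet MPP8 also binds without HUSH, so its signal can climb while the complex departs. Both times, the intended target gets credit for something else's behaviour.

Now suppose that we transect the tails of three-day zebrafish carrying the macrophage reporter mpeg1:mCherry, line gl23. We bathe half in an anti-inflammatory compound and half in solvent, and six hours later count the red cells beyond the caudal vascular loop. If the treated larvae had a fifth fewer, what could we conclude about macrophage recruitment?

Again, one label is deciding identity, so a change in anything that carries it will be assigned to our target. Red fluorescence is our MPP8, and macrophages are our HUSH. The extra carriers, which no analogy could name for you, are neutrophils. They swell the control count, and a compound that stopped only them could produce the whole drop. We could conclude only that fewer red cells were present.

At these wounds, gl23 labels a subset of neutrophils. Pair it with the neutrophil reporter mpx:GFP, line i114, and expect about 14% of labelled cells to carry both colours, against about 2% with the colour-swapped reporters. So repeat the experiment in double transgenics, inspecting individual optical slices. Score cells evenly filled with both colours as neutrophils, and compare only the red-only cells as macrophages.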